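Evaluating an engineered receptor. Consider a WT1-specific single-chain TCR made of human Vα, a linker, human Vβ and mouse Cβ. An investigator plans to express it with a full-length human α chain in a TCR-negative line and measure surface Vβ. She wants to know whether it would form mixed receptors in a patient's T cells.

A lone α can bring such a receptor to the surface, but competing human β can remove most of this pairing. Testing α alone can therefore condemn a usable construct. Make a CDR3α mutant that reaches the surface with Cα but binds no multimer. Add parental α, with and without human β from another Vβ family. Restored binding indicates Vα replacement. If β abolishes it, keep the construct. Because competition can hide functional hybrids, advance it only after testing binding and function in primary T cells given the mutant and parental α.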